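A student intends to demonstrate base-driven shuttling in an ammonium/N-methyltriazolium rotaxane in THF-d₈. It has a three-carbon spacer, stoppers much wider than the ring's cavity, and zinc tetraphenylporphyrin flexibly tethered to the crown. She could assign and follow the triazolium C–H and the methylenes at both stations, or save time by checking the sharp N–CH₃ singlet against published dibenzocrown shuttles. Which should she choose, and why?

Model answer: Dethreading after deprotonation is no concern, because the ring cannot pass the stoppers.

The shortcut rests on a single expectation imported from a different class. Such predictions err toward the class that supplied them. Thus replication speeds taken from other bacteria underestimate how much partly copied DNA a slow grower holds, probably because its replication is slower.

The published shuttles lack a porphyrin and its strong ring current. They predict an upfield methyl shift, and on missing it she would wrongly report failure.

Her methyl will move roughly 0.6 ppm downfield. The protonated form is probably folded, with the porphyrin shielding the vacant triazolium until shuttling separates them. She should therefore make the fuller assignment, expecting about +1.5 ppm for the triazolium C–H, +0.7 for its adjacent CH₂ and −1.2 for the methylenes flanking the ammonium, and accept shuttling if these agree.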